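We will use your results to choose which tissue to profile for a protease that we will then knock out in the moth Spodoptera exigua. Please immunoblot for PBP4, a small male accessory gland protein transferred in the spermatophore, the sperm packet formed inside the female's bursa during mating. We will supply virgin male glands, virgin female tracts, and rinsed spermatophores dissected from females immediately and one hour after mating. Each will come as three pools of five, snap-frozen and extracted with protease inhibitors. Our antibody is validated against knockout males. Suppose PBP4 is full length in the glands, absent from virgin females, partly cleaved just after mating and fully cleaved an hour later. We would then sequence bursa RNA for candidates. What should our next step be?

Progressive cleavage after mating would show that PBP4 meets an active protease, but the source of that enzyme depends on what separates a spermatophore from a virgin gland. Handling is one possibility, since dissection can release proteases. However, all samples are frozen and extracted with inhibitors, and the two spermatophore samples are treated alike. Cleavage during extraction would therefore poorly explain a consistent increase over the hour.

Female tissue could also contribute a cross-reacting band that resembles a fragment. Validation against knockout males does not exclude this, but the blank virgin female tracts and the rinsing make it unlikely. Nor would an extra band explain the disappearance of the full-length protein.

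The larger difference is that the spermatophore contains secretions from the rest of the male tract, mixed together and given time to react. In Lepidoptera, the ejaculatory duct contributes proteases, including initiatorin, which activates sperm in the silkworm. A male enzyme stored separately from PBP4, or as an inactive precursor, would leave PBP4 intact in the glands, begin cutting during copulation and finish afterwards. That is exactly the pattern expected from a bursal enzyme. Rinsing cannot distinguish them, because either could already be inside the packet. There is thus a substantial risk that bursa RNA would yield plausible candidates while missing the responsible gene entirely.

The next step should be a mixing experiment before any sequencing. Incubate fresh accessory gland extract alone, with male ejaculatory duct secretion, with virgin bursa extract, and with both. Omit inhibitors during incubation, hold the mixtures at mating temperature, and blot at zero and sixty minutes, looking for fragments matching those in spermatophores. Matching cleavage without female material would direct profiling to the male tissue, while cleavage by bursa extract without duct secretion would favour the bursa. A requirement for both would justify profiling both. A male source is somewhat more likely on present knowledge, and the proposed blot alone cannot choose the tissue.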